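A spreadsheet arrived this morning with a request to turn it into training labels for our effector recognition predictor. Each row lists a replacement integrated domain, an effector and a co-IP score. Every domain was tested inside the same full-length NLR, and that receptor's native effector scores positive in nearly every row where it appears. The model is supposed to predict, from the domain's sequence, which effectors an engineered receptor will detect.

Copying bands into labels could teach the model that almost any domain detects the native effector. That protein might be associating with the common scaffold, without binding the inserted domain or provoking a response.

I will leave those rows unlabelled and request a co-IP of the scaffold closed up with no domain, alongside the parent and chimeras. If the effector still comes down, its bands cannot be credited to the inserts. Either way, recognition labels must come from effector-dependent cell death with the helper present. Association gets its own column.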